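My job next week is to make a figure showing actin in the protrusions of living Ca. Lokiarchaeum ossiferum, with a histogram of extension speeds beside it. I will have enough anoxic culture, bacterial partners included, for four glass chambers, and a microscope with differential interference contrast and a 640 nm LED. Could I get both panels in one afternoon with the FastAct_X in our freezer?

Related actin probes behave very differently in living L. ossiferum: original FastAct labels cell bodies and moving protrusions, while FastAct_X and SiR-actin leave them nearly dark. I therefore need to order the version without the X. With a different divergent actin, I would be screening all three against an antibody pattern.

I also can't take both panels from one movie. This archaeon's protrusions extend at around half their unstained speed in FastAct recordings, so my histogram would sit too low even though the cells looked active. I can't pin that on the dye, since light, incubation or sample differences could also explain it.

All four chambers will be sealed, anoxic and uncoated. One gets FastAct at 1:1,000 in the morning, allowing at least three hours of incubation. I'll take a 50 ms exposure every 20 seconds at 25% LED power. A second gets identical imaging without probe. That chamber and the bacteria in the first must be dark before I call anything actin.

The last two stay unstained and get no excitation light. I'll film them by differential interference contrast and build the histogram from those.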